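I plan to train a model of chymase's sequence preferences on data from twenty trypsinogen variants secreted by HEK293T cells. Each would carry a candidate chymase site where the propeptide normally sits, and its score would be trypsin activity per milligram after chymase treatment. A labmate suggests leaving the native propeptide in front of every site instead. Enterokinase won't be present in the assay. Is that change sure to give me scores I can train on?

No. It is the right design to start with, but you need to check it for your sites.

Putting a new site in place of trypsinogen's acidic propeptide can sharply lower activity after activation. A good site could then get a poor score, and your model would learn a defect of the scaffold as though it were a preference of chymase. Keeping the segment helps with one prostate-specific antigen (PSA) site in trypsin from HEK293T cells, and apparently in granzyme B too. Nobody knows why, and chymase sites might respond differently.

Build the panel as signal peptide, whole native propeptide, candidate site and mature trypsin. Position each site so that the cut exposes trypsin's N-terminal isoleucine. Make the site-only versions alongside, since you will need them before calling any site poor.

Give everything the same C-terminal His tag, compare secretion by blot, and purify the proteins the same way. Incubate equal amounts with and without chymase, following both cleavage and activity over 24 hours. Compare treated and untreated Vmax, because some activity is present without activation. If both versions of a site fail, test that site with your chymase as a free peptide. A peptide that is cut well should not enter the training set as a sequence that chymase rejects.

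Even in the better scaffold, scores reflect folding, purity and site access as well as sequence. The retained propeptide also leaves the proteins open to activation by enterokinase, which is an acceptable cost in your assay.

If the two designs perform equally, either will do. Otherwise, train on background-corrected scores from the panel that keeps the propeptide, and hold back weak scores until you have checked them.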